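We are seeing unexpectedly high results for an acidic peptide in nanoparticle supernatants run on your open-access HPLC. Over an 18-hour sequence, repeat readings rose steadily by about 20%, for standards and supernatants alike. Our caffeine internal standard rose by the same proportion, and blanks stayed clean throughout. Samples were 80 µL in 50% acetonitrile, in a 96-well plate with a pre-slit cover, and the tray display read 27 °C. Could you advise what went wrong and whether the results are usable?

This is almost certainly evaporation from the wells, and your results are probably recoverable. Small volumes of 50% acetonitrile readily lose solvent through a pre-slit cover at 27 °C, concentrating peptide and caffeine together. Losing about 13 µL would explain your rise.

To recover the data:

1. Reprocess standards and samples using peptide to caffeine area ratios, provided caffeine was added before the plate was loaded.
2. Plot the ratios for repeat injections against time. They should show no trend and agree within your usual precision, typically 2 to 5%.
3. Check that late standards calculate back to their nominal values and that peaks remain within the linear range.

If these checks pass, use the corrected results. Otherwise, rerun from retained supernatants, since topping up the wells will not reliably restore their concentrations. To confirm the cause, inject a fresh aliquot of standard that was kept capped. It should give the original area; if it also reads high, let us know so we can check the injector.

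For your next run, use a pierceable heat seal or vials with unslit septa, fill to 150 to 200 µL if capacity allows, and cool the tray to about 10 °C after checking that the peptide stays dissolved. Run a check standard every ten injections, each from its own well, because pierced seals leak vapour.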